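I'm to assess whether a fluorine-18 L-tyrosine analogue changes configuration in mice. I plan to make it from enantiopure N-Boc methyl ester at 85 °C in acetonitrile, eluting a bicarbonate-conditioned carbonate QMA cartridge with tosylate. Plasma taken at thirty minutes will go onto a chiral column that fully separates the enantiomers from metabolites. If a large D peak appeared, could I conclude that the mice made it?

A coeluting metabolite would be the standard objection, but the column excludes it. What bothers me is the reactive step upstream, because preparation can create forms that later get credited to biology. Unbuffered leaf extraction does this by converting arogenate into phenylalanine. My labeling will make D, probably through base removing the alpha proton, and I could mistake that for metabolism.

So no, I couldn't. Tosylate releases basic anions from the resin, and bicarbonate conditioning makes the eluate more basic than water rinsing does. I should expect about 40% D before injection, scarcely better than with hydroxide. Protecting groups appear to matter more, so I'll use the N-trityl tert-butyl ester, rinse with 2 mL of water only, and confirm on the chiral column that the dose itself is essentially all L.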